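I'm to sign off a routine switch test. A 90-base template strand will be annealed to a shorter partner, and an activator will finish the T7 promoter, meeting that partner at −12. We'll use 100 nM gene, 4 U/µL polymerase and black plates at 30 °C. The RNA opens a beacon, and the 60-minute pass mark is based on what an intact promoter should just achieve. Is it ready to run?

The deadline assumes that a site made of abutting pieces works like a seamless one. That can hold for a seam in one strand and fail for a seam in the other, so I need to trace ours.

The template is whole, which puts our nick in the non-template strand. That sounds harmless, but at −12 and 30 °C it roughly doubles response time, for reasons still unproven. A properly annealed switch would miss the mark, and we'd call it defective.

Not ready, then. A template nick runs close to intact, so I'll reorder with the non-template strand continuous from docking arm through transcript. The template will stop at −12, with at least 100 nM activator supplying the remainder. I'll confirm the pass mark against intact and activator-free wells, using the same transcript and enzyme batch.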